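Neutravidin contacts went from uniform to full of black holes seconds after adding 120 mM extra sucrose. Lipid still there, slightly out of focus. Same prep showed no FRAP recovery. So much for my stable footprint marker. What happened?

Most likely you fractured the contacts hydraulically. The sucrose drew water out of the vesicles, including into the adhesion gap, faster than it could drain sideways. Pockets then lifted the membrane and displaced the neutravidin, which explains both the black holes and the out-of-focus lipid. No FRAP recovery only means that the packed bonds weren't diffusing. A blister stretches them, which drives them far harder than diffusion does, so they can still slide aside intact.

The quickest check is an xz scan in the lipid channel. Domes over the holes would confirm blisters, whereas narrow tubes or buds would suggest that spare membrane has folded inward, possibly from earlier blisters. Don't expect bright rims. Instead, sum the background-subtracted neutravidin signal over the contact as the holes open. An unchanged total supports sideways movement, while a loss beyond photobleaching suggests breakage.

Next time, measure both osmolarities and use steps of 10 to 20 mOsm a few minutes apart, or a ramp over ten minutes, with an isosmotic exchange to control for flow. Less biotin is unlikely to help, since sparse bonds give larger, more widespread blisters. Returning this sample to its starting medium may flatten the pockets, though the pattern could persist.

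For the footprint, trace the outer boundary, since thresholding the bright area would undercount it, and take any volumes from lipid z-stacks. If you need the full, sudden jump, a holding pipette would be safer.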